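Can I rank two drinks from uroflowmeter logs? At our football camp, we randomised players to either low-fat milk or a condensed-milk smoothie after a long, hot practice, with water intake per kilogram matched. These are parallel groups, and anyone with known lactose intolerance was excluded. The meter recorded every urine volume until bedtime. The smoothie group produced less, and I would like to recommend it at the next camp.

Best answer: Your meter misses stool water. After heavy exercise, a concentrated milk drink can be malabsorbed even by screened players, and the resulting bowel losses can cancel or reverse its urine advantage. Randomisation cannot balance something the drink causes.

Repeat with both groups weighed before and after each defecation, bladder emptied first. Multiply that stool mass by 0.75 and by 0.90, then subtract it, along with urine, sweat and respiratory losses, from water consumed. Name a winner only if both fractions agree. Meanwhile, ask about diarrhoea and treat current retention as an upper bound.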